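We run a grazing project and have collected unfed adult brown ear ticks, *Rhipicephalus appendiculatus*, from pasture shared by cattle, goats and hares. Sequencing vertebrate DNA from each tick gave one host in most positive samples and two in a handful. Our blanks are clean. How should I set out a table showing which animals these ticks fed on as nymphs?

Listing each host as the nymphal meal is customary, but larval host DNA can survive two molts and may be the only DNA detected. Head your table "larval or nymphal meal, stage unresolved," including single detections, and do not rank meals by read count. Keep both hosts in mixed ticks once misidentification is excluded, since both meals may be real. To identify nymphal hosts, collect feeding nymphs from animals. Evidence for carryover is limited, mixed and drawn from other ticks, so check adults of your species reared on two different hosts.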